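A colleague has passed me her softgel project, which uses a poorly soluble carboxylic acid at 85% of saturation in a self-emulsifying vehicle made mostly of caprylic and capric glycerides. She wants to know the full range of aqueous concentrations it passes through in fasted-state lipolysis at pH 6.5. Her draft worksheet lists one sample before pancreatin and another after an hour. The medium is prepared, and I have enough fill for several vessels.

Reporting the one-hour value as the bottom of the range could badly understate the fall. With this sort of fill, drug can drop into a dense oil and precipitate within minutes of digestion starting, then come back enough to conceal most of the loss.

Her pre-enzyme sample stays, since drug in finely dispersed droplets remains in the supernatant and should give the peak. For the bottom, I will spend one vessel on a pilot with the real loading and enzyme activity, sampling the dispersion and minutes 5, 10, 15, 30 and 60. Five minutes is my best guess, but it comes from work on a single acid and its salts. The pilot's lowest point will set the time for the remaining vessels.

Each digest aliquot needs its lipase stopped at once. After identical spins, I will collect supernatant while avoiding the oily layer over the pellet, divide its concentration by the uncentrifuged total and multiply by 100, accounting for dilution. I will quote the range once the assays confirm a near-total peak and a clearly lower trough.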